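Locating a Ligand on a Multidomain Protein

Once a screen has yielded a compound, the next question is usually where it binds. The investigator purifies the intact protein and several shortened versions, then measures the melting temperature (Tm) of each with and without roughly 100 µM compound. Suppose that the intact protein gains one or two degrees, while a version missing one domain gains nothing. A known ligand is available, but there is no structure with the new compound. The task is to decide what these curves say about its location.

Run a detergent at the compound's concentration on every construct, and demonstrate saturable binding by another technique before assigning a site. Deleting a domain may simply remove a hydrophobic surface to which many molecules stick weakly. A detergent can therefore reproduce the whole pattern, and neither repetition nor dose dependence resolves the ambiguity.

Begin with each construct at about 7.5 µM, keeping buffer and DMSO constant. Scan replicates containing vehicle, compound, known ligand, or CHAPS, which must be well below its critical micelle concentration. Also combine the compound with saturating known ligand. Further stabilization points outside that ligand's pocket without demonstrating specificity.

Next, compute ΔTm = Tm(with additive) − Tm(matched reference) and its uncertainty. Where compound and detergent behave alike across constructs, melting cannot identify a specific site. Evidence for this comparison is limited and results vary among laboratories. Detergents stabilize some proteins and destabilize others, so determine the sign and size of your own background. No fixed cutoff applies, because specific ligands can also give small shifts.

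Then test saturation by surface plasmon resonance, with the known ligand as a positive control. Dilute the compound twofold from about 200 µM, solubility permitting, and fit R = Rmax × C/(Kd + C), where R is the response at concentration C. The one-site ceiling for Rmax is the immobilized protein response multiplied by the compound's molecular weight and divided by the protein's. A curve with no plateau and an implausible Rmax indicates nonspecific or very weak binding.

Finally, examine stoichiometry by isothermal titration calorimetry, correcting for dilution heats. Flat heats cannot exclude weak binding unless the protein concentration is well above Kd.

Assign the domain when saturation, stoichiometry, and the construct comparison agree. Describe a detergent-like shift without saturation as a domain-dependent interaction lacking evidence of a specific site over the range tested. The compound may still inhibit function.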